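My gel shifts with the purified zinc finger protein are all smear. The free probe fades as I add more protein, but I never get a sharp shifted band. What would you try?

Most likely the complex forms but falls apart during the run. Try a pre-run 5% gel in the cold room, in 0.5x Tris-borate without EDTA, at about 10 V/cm for as short a time as separates the bands. Leave EDTA out of the binding reaction too, since it can strip the zinc. Start with 20 mM HEPES pH 7.5, 50 mM KCl, 10 to 20 µM zinc sulfate, 0.5 mM TCEP, 5% glycerol and 0.1 mg/mL BSA, and load without dye.

The next suspect is nonspecific binding, with varying numbers of proteins on each probe. Use a 25 to 30 bp duplex, titrate protein from about 1 nM to 1 µM, and try 0, 50 and 250 ng of poly(dI-dC) per reaction. Third is aggregation, for which I'd spin a fresh aliquot hard and add 0.05% NP-40.

The smear's position helps distinguish these. Trailing up from the free probe suggests dissociation, climbing steadily with protein suggests multiple binding, and signal in the wells or missing from the lane suggests aggregation. Include lanes with a 100-fold excess of unlabelled specific or mutant duplex to see whether the binding is specific.

If it still smears, you can switch to fluorescence anisotropy or estimate an apparent Kd from free probe loss. Precipitation also removes free probe, so use that estimate only if binding is specific, the wells are clear and total signal matches the DNA-only lane. If binding is entirely nonspecific, re-purify with zinc and reductant throughout.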